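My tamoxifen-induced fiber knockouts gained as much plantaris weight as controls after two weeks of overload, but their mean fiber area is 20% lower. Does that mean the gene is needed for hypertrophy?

Not yet. A smaller final area doesn't establish less growth, and plantaris weight at two weeks includes swelling and connective tissue. I'd consider these explanations in order.

1. Small fibers may be pulling down the mean, since overload causes regeneration and splitting. Plot size distributions, count all fibers, and score central nuclei and embryonic myosin, though the latter has largely faded by day 14. An extra tail of small fibers beside normally enlarged ones suggests damage or splitting, whereas a shift of the whole distribution fits impaired growth.

2. The fibers may have started smaller. Compare tamoxifen-treated shams of both genotypes and test the interaction between genotype and overload. If knockout shams are also 20% smaller, relative growth is intact.

3. Growth may really be blunted, with edema or fibrosis making up the weight. Use H&E and Sirius red to measure how much of the section is actually fiber.

4. Sampling may differ. Compare whole, squarely cut midbelly sections by fiber type, using minimum Feret diameter.

Start by staining your existing blocks for laminin, embryonic myosin and DAPI. If intact knockout fibers gained less over their own shams, you can say the gene contributes to hypertrophy, reserving "required" for little or no growth. If it remains ambiguous, repeat with a milder overload and harvest at four to six weeks, when swelling has settled.

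If you used HSA-CreERT2 with tamoxifen during overload, differentiating satellite cells may also have lost the gene and fused poorly. This may not happen in every setup, so count myonuclei and repeat with dosing finished two weeks before surgery before calling the defect fiber-intrinsic.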